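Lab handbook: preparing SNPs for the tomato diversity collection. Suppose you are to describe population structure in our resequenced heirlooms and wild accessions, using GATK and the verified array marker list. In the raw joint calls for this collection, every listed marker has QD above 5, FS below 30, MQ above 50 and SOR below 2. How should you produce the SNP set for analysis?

Joint calls arise from reads aligned to a reference, and they mix real variants with sequencing and mapping errors. Each site carries annotations describing its read support. Variant quality score recalibration learns what those annotations look like at trusted markers, then scores all the other sites.

Trouble can arise when markers verified on an array are poorly called in the sequencing data. In such tomato cohorts, the default is to remove markers that fail hard filters before training. Here every marker already passes, so cleaning would return the same list.

1. **Record the marker annotations in the run log.** The removal criteria are QD < 2, FS > 60, MQ < 40 or SOR > 3. All our markers clear them in this collection's own calls, which is the fact that justifies using the full list.
2. **Supply the list unchanged as training and truth.** Use a 95% prior, about 13 in Phred units, as is suitable for verified markers that also pass hard filters.
3. **Fit the model in SNP mode.** Use DP, QD, FS, SOR, MQ, MQRankSum, ReadPosRankSum and InbreedingCoeff. Together they describe depth, call confidence, strand bias, mapping, position within reads and genotype proportions.
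4. **Apply the model to the raw callset at the 99.9% tranche.** This sets the score cutoff to retain 99.9% of the truth sites present. It is normal to end up with somewhat more SNPs than hard filtering would keep.
5. **Skip any comparison of cleaned and uncleaned training.** The two runs would have identical markers and settings, so the comparison could tell you nothing about cleaning.

For this collection, run recalibration once with the list as supplied and take the passing SNPs into the structure analysis.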